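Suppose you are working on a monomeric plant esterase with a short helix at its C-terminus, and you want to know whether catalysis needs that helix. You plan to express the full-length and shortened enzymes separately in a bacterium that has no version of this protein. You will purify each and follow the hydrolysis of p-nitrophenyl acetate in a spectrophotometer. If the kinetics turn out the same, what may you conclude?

You may conclude that the reaction doesn't need the helix. Let's see why the simple answer holds.

Whenever a deletion seems harmless, ask whether the cuvette contains the molecule you drew. With some engineered complexes it doesn't. Fuse one subunit of the MglB dimer to its partner MglA, remove that subunit's partner-binding region, and the purified complex partly comes apart. The remaining full-length subunits turn up as dimers of their own. GDP release looks almost normal, perhaps because those dimers lend the missing helix, and yet other assays reveal a real defect. With a design like that, you have to incubate the protein under assay conditions and establish what is in each gel-filtration peak before calling anything dispensable.

Now count the chains in our esterase. There is one. It has no companion subunit that could leave, pair up elsewhere or bring along a spare helix. The host contributes no copy, and the substrate is a small molecule. Whatever esterase activity the shortened protein has, it has without that helix.

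So do the experiment you planned. Check purity on a gel and measure both protein concentrations, remembering that a truncation can change the extinction coefficient. Use the same buffer and temperature for both enzymes. Record initial rates at substrate concentrations on either side of Km, and subtract a blank without enzyme, since this ester hydrolyses slowly on its own. Fit v = kcat[E][S]/(Km + [S]), repeat with independent preparations, and compare kcat and Km with their uncertainties.

You have no reason to add a second tag or to search for rearranged dimers. If the constants agree, write down that the helix is dispensable for hydrolysis of p-nitrophenyl acetate, and move on to your next mutant.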